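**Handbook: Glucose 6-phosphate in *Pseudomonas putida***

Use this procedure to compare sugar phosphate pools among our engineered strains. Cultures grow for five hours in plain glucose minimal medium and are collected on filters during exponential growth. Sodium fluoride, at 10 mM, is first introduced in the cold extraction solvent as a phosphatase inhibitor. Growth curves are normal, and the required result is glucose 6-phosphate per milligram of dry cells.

1. Note when the cells meet fluoride. A day or two of growth with it can damage membranes without slowing growth, and a charged product may end up in the medium. Here it arrives only after harvest, so the usual cell extraction is appropriate.
2. Plunge each filter into the solvent immediately, because sugar phosphates turn over quickly.
3. Keep all the solvent, because anything released at this stage belongs to the extract.
4. Multiply concentration by extract volume, then divide by spike recovery and dry weight, so that strains can be compared fairly.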